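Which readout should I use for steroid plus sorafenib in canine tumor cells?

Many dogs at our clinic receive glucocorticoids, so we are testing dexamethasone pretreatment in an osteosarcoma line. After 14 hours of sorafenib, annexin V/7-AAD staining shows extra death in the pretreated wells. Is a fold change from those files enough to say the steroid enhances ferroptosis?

It supports extra death at 14 hours, but the direction could change afterward. With erastin in kidney tubular cells, dexamethasone can worsen survival at 16 hours and improve it by 24. The likely reason is that glutathione loss dominates first, while receptor-dependent ferritin induction and reduced labile iron dominate later. That pattern is known from one human line, so you need to check yours.

First confirm that ferrostatin-1 and deferoxamine rescue your cells, because sorafenib also kills in other ways. Then, leaving pretreatment unchanged, harvest matched wells repeatedly until sorafenib alone has killed most cells.

At every harvest, divide the combination's viable fraction by the vehicle-plus-sorafenib fraction from the same replicate. Plot these ratios against time. A move from clearly below 1 to clearly above 1, backed by a treatment-by-time interaction, means your apparent enhancer ends up protecting the tumor cells. Don't collapse the plot into an area, since the phases can cancel.

Verify late protection with LDH and C11-BODIPY, and follow ferritin and labile iron along with glutathione. Iron's role is still an inference, which you can test by adding iron back.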